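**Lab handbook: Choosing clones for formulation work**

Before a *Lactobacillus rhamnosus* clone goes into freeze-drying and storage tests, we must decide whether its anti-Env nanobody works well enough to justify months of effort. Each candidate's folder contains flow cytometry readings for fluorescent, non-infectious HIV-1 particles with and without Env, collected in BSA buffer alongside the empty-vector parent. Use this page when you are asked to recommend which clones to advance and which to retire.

A bacterium becomes fluorescent either through its nanobody or through natural adhesion, probably when its lectins bind glycoproteins that particles inherit from producer cells. Adhesion can be stronger for Env-deleted particles, so using them as the baseline can get useful clones retired.

1. **Retest before rejecting any clone.** Bind p24-matched particles in PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside, because the sugar competes for sites that albumin misses.
2. **Include sugar-free partners initially.** Experience with this buffer is limited, so confirm that Env-deleted labeling falls severalfold while Env-bearing labeling of display cells survives. Titrate the sugar if background remains.
3. **Score each clone as its Env-bearing signal minus the parent's, both with sugar.** The parent still binds some particles. File all four readings.
4. **Stain the tag separately.** A low score may reflect few displaying cells rather than a poor nanobody.
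5. **Advance clones with reproducibly high scores.** These reflect the nanobody's contribution. Use sugar-free buffer for mannose-recognizing binders or decisions about total capture, because the competitor would suppress binding you want to count.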